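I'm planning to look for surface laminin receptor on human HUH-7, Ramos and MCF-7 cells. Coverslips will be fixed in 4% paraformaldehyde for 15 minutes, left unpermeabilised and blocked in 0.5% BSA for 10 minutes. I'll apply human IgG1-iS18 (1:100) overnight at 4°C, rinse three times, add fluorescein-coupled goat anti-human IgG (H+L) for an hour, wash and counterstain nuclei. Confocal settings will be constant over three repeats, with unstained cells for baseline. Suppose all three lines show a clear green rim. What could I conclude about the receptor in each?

Let's count what our secondary can bind. It recognises human IgG heavy and light chains, and light chains are shared with other antibody classes. Ramos is a B-cell line carrying surface IgM with lambda light chains, at roughly 100,000 copies per cell. That is ample for a clear rim, and could match or exceed the receptor signal.

Could the secondary run out or be blocked? With roughly 100,000 cells, we have 10¹⁰ IgM molecules, against about 4 × 10¹² antibodies in 100 µL at 10 µg/mL. We have a few hundredfold excess and an hour to bind. BSA won't mask this specific recognition, and unstained cells can't reveal it because they never see the secondary. HUH-7 and MCF-7 lack this surface immunoglobulin.

We might also worry that fixation exposes the intracellular form of the receptor, a ribosomal protein present in millions of copies. However, that should give cytoplasmic staining, so a clean rim argues against it.

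We can therefore read the HUH-7 and MCF-7 rims as probable surface receptor, subject to a matched human IgG1 control. We can conclude nothing about the receptor on Ramos, which should show a rim even without iS18. Let's run secondary-only coverslips for all three lines, then stain Ramos with directly labelled iS18 or an Fc-gamma-specific secondary adsorbed against IgM. We should include the isotype control and an Fc block that the secondary won't recognise. A rim above those controls would support surface receptor on Ramos too.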